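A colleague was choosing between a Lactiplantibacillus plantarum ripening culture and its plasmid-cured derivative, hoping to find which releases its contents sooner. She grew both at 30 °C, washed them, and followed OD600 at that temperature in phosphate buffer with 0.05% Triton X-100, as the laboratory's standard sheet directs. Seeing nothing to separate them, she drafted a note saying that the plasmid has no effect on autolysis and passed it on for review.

A lysis curve recorded in detergent describes cells whose membranes have already been permeabilized. Any strain difference that depends on the membrane may therefore be missing from it. Her experiment supports only the statement that these strains behave alike in Triton at 30 °C.

The most valuable addition is detergent-free buffer at a moderately higher temperature, with 37 °C a sensible first choice. Repeating without Triton at 30 °C alone could leave both strains nearly intact and produce another uninformative match.

She should grow at least three independent cultures of each strain to an OD600 near 0.6 and collect them at 5,000 × g for 15 minutes at 4 °C. The pellets need one wash in 50 mM potassium phosphate, pH 7.0, followed by resuspension in it to about 0.7. Every suspension then goes into wells with and without 0.05% Triton on two plates, one at 30 °C and one at 37 °C. If capacity is limited, she should give up extras such as heat-killed cells and protect the warm pair.

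Readings should be taken every 15 minutes, with the run extended if lysis is slight. After blank subtraction, percentage lysis equals 100 × (1 − ODt/OD0), where the ratio is the current reading over the initial one. She should compare strains within each condition, judge the separation against the spread among cultures, and repeat on a different day.

Separation only without detergent, together with equal halos on agar containing killed Micrococcus, would suggest a membrane-related change. Separation that persists in warm Triton would make the wall or its hydrolases likelier. Either would need confirming by returning the plasmid, because curing can introduce other mutations.

This approach comes from limited evidence in lactococci, and its mechanism remains a hypothesis. Her two plain-buffer conditions will show whether warming helps in this species. Any advantage must still be checked in cheese before it decides her choice.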